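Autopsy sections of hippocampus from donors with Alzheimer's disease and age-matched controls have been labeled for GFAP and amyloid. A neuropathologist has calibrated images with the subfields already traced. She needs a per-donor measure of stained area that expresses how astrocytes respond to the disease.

Split each thresholded GFAP mask by object size, and measure the large objects as well as the whole. The reason follows from how the stain is distributed.

In a subfield of area A, let C be the stained area in large connected clusters and S the remaining stained area, each summed across a donor's sections. Then:

Total coverage = 100 × (C + S) / A.

Reaction around plaques raises C, but S can shrink if distant astrocytes lose GFAP. Whenever the shrinkage is greater, diseased tissue scores below control tissue. Removing small objects removes S, leaving:

Clustered coverage = 100 × C / A.

Obtain C with Analyze Particles, using one intensity threshold throughout and no watershed or hole filling. Human astrocytes are larger than mouse astrocytes, so retune the mouse minimum of 1400 µm² on pilot images, then hold it constant. Report both percentages per subfield, since the balance can vary across the hippocampus.

This reversal is inconsistent even among mouse laboratories and may not occur in people. Check that retained objects are clusters beside amyloid and that modest changes in settings leave your conclusion intact.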